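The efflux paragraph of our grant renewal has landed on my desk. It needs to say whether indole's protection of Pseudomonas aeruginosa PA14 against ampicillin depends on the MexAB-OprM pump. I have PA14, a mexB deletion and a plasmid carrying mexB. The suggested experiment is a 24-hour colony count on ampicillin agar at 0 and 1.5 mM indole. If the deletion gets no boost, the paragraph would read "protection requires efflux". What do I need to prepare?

I need more indole levels than that. On ampicillin agar, P. aeruginosa mexB mutants lose protection at one concentration but are protected at another, and less indole protects them than the parent. I can't assume where that window lies on my plates, so I'll bracket 1.5 mM.

First I'll find ampicillin doses that knock both strains down hard and about equally, with colonies left to count. Then I'll spot dilutions on LB agar at 0, 0.25, 1, 1.5 and 2 mM indole, with and without ampicillin, one sealed box per level.

My readout is the ampicillin count over the antibiotic-free count at each level. I'm looking for a repeatable rise above the zero-indole value, with PA14 as my positive control. I'll regrow survivors for 24 hours in plain LB and retest without indole to catch stable resistance.

If only PA14 responds, I'll add 0.05, 0.1 and 0.5 mM, and claim a requirement in that range only if all fail and the plasmid restores protection. If any dose protects the deletion, I'll write that mexB is not strictly required.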